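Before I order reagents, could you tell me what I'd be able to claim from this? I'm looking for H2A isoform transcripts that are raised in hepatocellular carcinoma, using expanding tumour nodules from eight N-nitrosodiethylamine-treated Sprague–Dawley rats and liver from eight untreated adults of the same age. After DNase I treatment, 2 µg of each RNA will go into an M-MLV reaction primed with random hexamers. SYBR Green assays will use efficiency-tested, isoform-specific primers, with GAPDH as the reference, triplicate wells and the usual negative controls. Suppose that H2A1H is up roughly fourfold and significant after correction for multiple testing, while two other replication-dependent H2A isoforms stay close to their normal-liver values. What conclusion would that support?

Replication-dependent histone mRNAs accumulate during S phase and are rapidly degraded when DNA synthesis ends. Most end in a stem-loop with no poly(A) tail, so random hexamers are the right way to prime them. Their genes also generally lack introns, which makes your DNase treatment and no-reverse-transcriptase controls important. The assay then reports each isoform's steady-state transcript abundance relative to GAPDH.

Because adult liver is largely quiescent and expanding nodules contain more dividing cells, it is natural to ask whether a fourfold rise simply reflects more cells in S phase. If that were the whole explanation, the other replication-dependent H2A isoforms should rise by a broadly similar factor. In your proposed result, two of them stay near normal in the same cDNA, so a general rise in histone transcripts does not account for the pattern.

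The same comparison deals with the reference gene. GAPDH can change in tumours, but any change would scale all three isoforms equally. It could shift the individual fold changes, yet it cancels when you compare H2A1H with the other two, and so cannot create a roughly fourfold difference between them. Your efficiency-tested, isoform-specific primers make that comparison credible.

You could therefore conclude that H2A1H transcript is selectively raised, relative to the other two isoforms tested, in these N-nitrosodiethylamine-induced tumours compared with age-matched normal liver. Report it as roughly fourfold when normalised to GAPDH, with a confidence interval based on the eight animals per group after averaging the triplicate wells, and show the two unchanged isoforms beside it. Whether the protein also rises, or contributes to tumour growth, would be the subject of later experiments. The design suits the transcript-level claim you want, so go ahead and order the reagents.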